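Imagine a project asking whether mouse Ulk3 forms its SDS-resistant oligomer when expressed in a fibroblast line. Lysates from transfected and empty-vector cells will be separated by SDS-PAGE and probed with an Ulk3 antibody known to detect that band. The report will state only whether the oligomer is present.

**1. How does the band arise?**

Ulk3 subunits that remain associated in SDS migrate together, above the monomer, and are revealed by antibody binding.

**2. When would that band need dissociating?**

It would before anyone called it SUMO-free, because these oligomers conceal SUMO. This project concerns only their presence, and its antibody recognizes the assembled form.

**3. Which sample belongs on the gel?**

The intact lysate does, since dissociation would erase the readout. Blot it normally, and score an oligomer-sized band against the markers and the empty-vector lane.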